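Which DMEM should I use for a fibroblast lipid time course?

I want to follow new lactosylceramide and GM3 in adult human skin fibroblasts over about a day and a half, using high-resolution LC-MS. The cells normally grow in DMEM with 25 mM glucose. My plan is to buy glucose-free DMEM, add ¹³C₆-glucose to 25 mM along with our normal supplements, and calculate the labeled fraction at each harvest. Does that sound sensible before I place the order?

Starting from glucose-free medium is the standard way to avoid diluting a sugar tracer, and its flaw is that it can leave cells with little glucose. That matters when fibroblasts are given ¹³C₆-galactose, where cutting glucose may reduce glycosphingolipid labeling and the tracer is best added to regular DMEM.

Your tracer, however, is glucose itself, and you are putting it back at the full concentration. The cells will have the same 25 mM they always do, so your plan is right. Here is how to carry it out.

1. Seed 12-well plates at 100,000 cells per well in your normal growth medium. Allow separate wells for each harvest, plus some that will stay unlabeled.

2. Make up the glucose-free DMEM with 25 mM ¹³C₆-glucose and your usual supplements. Switch the cells into it the next day, and give the unlabeled wells fresh ordinary medium at the same time.

3. Harvest at several points, such as 7, 14, 26 and 38 hours. If you compare donors, keep the times matched and include several healthy lines, since their synthesis rates vary.

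4. Assay protein, and extract lipids from portions containing 30–50 µg.

5. Record the whole isotope envelope of each lipid. The M+6 and M+12 pair used with galactose is insufficient here, because glucose carbon also reaches the ceramide and the sialic acid of GM3. Each ¹³C adds about 1.003 to a singly charged ion, so set the scan range wide enough for heavily labeled forms.

6. Correct for natural isotope abundance, using the unlabeled wells as your reference. Then divide the summed labeled signal by the total envelope signal to get the labeled fraction at each time.

Go ahead and order the glucose-free DMEM, and add your labeled glucose to 25 mM as planned.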